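You would think that rat fat, after half a day in a dish, had forgotten the rat. But angiotensin II lowers the mRNA for lipoprotein lipase, a fat-processing enzyme, in visceral fat taken six hours after lights-on, and seems inactive in fat taken at lights-on. A protein that passes on the signal is probably scarce at that hour.

What is general here is that making the dishes identical does not make their occupants identical.

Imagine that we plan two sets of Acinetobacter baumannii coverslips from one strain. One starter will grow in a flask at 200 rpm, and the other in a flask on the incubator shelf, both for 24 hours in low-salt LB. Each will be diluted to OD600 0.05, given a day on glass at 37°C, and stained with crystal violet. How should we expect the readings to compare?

We have two different pasts feeding into one standard test. A physiological state can persist well after its cause is removed, and adjusting the amount of material does nothing to reset it. The flasks are our two collection times, and the matched wells are our dishes. So we should not count on agreement. If we pooled the sets, a real difference would pass for noise, and could bury a treatment effect.

Which set wins? That comes from knowledge of this bacterium, since rats can't tell us. Expect much more biofilm from the unshaken starter, despite the equal OD. Its cells probably arrive primed by quorum signals, though that hasn't been tested directly. The gain is less predictable than the direction, so grow three independent starters each way and divide the blank-corrected static reading by the shaken one. Whenever you want heavy biofilm, leave the starter on the shelf.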